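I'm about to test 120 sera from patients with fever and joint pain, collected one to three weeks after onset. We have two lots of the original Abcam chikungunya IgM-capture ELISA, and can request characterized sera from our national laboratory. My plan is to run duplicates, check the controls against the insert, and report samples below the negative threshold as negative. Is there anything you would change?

The word that jumps out is "original". That version's positive and cutoff controls give signal without antigen or detection antibody. Some lots have weak detection antibody and read essentially every true positive as negative, with the controls still in range. Duplicates would just give you the wrong answer twice. My bet is that the controls are biotinylated IgM, sticking directly to both the capture antibody and streptavidin.

Here is what I'd do, with steps 2 and 3 mattering most.

1. Request independently confirmed chikungunya IgM sera, from weak to strong, plus a negative.
2. Check both lots with them before using patient samples. Eight to ten sera in total is a reasonable way to start, though a sensitivity estimate takes more. Don't settle for one, because a kit can pick up a single positive and still miss more than half the rest. Set aside a lot that misses your positives, and repeat this check for any new lot or changed component.
3. Put one confirmed positive in every run. My first try would be a weak serum that consistently clears the cutoff. If it doesn't read positive, withhold that run's negatives and retest with another lot or assay.
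4. To see what the supplied controls cover, run them and a confirmed weak positive with all reagents, then without antigen, then without detection antibody. If the serum loses signal and a control doesn't, that control is blind to the omitted reagent.
5. If one lot works and the other fails, you could try moving reagents from the good box into the bad one, one at a time. The swap that restores the serum's signal points to the fault.

If you need replacements, the revised kit has specific IgM serum controls and an adjusted detection antibody concentration, and it detects known positives consistently.

For your 120 patients, report a negative only when its lot has passed the panel and its run has passed both the kit controls and your independent serum.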